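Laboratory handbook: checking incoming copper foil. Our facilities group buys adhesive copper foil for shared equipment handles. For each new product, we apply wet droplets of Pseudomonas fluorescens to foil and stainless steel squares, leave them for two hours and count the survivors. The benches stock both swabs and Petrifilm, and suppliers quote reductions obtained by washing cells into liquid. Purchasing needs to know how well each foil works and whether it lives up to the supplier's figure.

Test every foil by both swabbing and direct film contact, and report a separate reduction for each. Film can recover 100–1,000 times more colonies from copper, although the methods nearly agree on steel. The probable cause is that injured cells recover on gel but die when rubbed and vortexed.

1. Assign separate replicate squares of each metal to each method. Match area, inoculum, exposure, medium and incubation, because differences in these would be confused with the sampling effect.

2. Press hydrated film onto one set. Swab the other, elute and plate all the liquid. Hundreds of film colonies may correspond to almost none from a swab, so a small aliquot will often be blank.

3. Record blanks as below detection. Use the detection limit in calculations, and label gaps based on blank swabs as lower bounds, since a blank does not prove that every cell died.

4. For each metal, calculate G = mean log10(film count) − mean log10(swab count). Subtract G(steel) from G(copper) to separate the copper-specific effect from ordinary collection losses. Never correct foil counts with a recovery efficiency measured on steel.

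5. Within each method, calculate reduction = mean log10(steel count) − mean log10(copper count). Do not pool the methods, because a foil could then win simply by having been swabbed more often.

6. Compare the supplier's claim with the swab reduction, noting any differences in organism or exposure. Swabbing more closely resembles their liquid recovery, and film could make a sound product appear to fail.

7. Split a spare swab eluate between film and agar to check for a medium effect. If steel also shows a large gap, investigate collection technique.

Repeat this for every product, since the gap varies widely and the evidence covers few strains. It is not known which method better predicts transfer to hands.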